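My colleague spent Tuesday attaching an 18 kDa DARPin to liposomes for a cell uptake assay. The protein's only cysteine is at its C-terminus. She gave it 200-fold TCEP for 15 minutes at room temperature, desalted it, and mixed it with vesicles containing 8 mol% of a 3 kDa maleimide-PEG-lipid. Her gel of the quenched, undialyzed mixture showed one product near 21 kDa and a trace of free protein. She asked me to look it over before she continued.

Her reading that the coupling worked is sound. Those conditions deserve suspicion when a protein has an internal disulfide, as nanobodies do, because TCEP can open even a buried bond and let a maleimide-rich surface attach up to three lipids. Her DARPin contains just one cysteine, so there is no internal disulfide to open. The 3 kDa shift fits one anchor, and the faint free band indicates efficient coupling. She has no reason to shorten the reduction or lower the maleimide content. I told her to dialyze and proceed to her usual binding controls.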